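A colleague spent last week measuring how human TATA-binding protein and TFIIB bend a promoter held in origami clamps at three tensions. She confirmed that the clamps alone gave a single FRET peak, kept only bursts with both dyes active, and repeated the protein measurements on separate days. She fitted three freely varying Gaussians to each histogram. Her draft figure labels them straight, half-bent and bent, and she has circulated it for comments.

The half-bent label is premature. A signal requiring both origami and protein could pass every check she made without reflecting bending. She should add the proteins to the same labelled promoter as a plain duplex, changing nothing else. Finding the middle peak there, or a systematic trend with tension or factors, would warrant further investigation. If it occurs only on origami and persists across promoters, protein mixtures and tensions, including a cut-spring clamp, she should refit with its area held constant, label it background and exclude it from the state occupancies.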